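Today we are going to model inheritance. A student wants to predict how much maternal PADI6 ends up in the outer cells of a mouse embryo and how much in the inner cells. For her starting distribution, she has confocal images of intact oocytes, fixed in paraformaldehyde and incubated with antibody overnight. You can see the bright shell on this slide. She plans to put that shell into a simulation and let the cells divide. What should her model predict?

Lattice protein staining can keep changing after paraformaldehyde fixation. Leave whole oocytes overnight, even in plain buffer, and PADI6 can show a shell that the living cell never had. Her simulation would pass that error to every daughter cell. So she needs new input: fresh oocytes, stained straight away, with just an hour in primary at room temperature. Now, support for this is modest, and findings vary between labs. Test it yourselves by delaying half a batch overnight. If edge brightness divided by interior brightness climbs, the wait is distorting your map.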